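A copper-repressible promoter is supposed to show whether Cryptococcus needs a gene, by turning it down in mouse lung. The brain, where it stays on, seems a free control. But I read that fungal numbers can drop there as well, probably because expression overshoots, so comparing organs understates the loss in lung.

What I take from this is that a reference condition has its own biology, which can mimic the very change I want to measure. Now for my own job.

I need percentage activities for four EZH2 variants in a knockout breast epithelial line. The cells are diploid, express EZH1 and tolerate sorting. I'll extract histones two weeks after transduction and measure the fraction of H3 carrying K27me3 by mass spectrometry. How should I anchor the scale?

My instinct is to subtract empty vector, but cells deprived of an enzyme may lean on its relative, and I'd be charging that contribution against every variant. The brain has a deficit that resembles knockdown, and my empty-vector cells could have methylation that resembles rescue. My scores would run low, with the weakest variants hit hardest.

There is a specific reason to suspect it. In a leukemia line, EZH1 protein goes up without EZH2 and comes down with rescue, catalytically active or not. Its responsibility for the extra methylation is unproven, and my cells may differ.

The fungal remedy is to analyse organs separately, whereas I can build a matched baseline. I'll make dead Y731F my 0%, sort all rescues to near-endogenous expression, and check PRC2 assembly and EZH1 levels. Empty vector will run alongside to reveal any gap. Variants that express and assemble normally will be scored as 100 × (variant − Y731F)/(wild type − Y731F).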